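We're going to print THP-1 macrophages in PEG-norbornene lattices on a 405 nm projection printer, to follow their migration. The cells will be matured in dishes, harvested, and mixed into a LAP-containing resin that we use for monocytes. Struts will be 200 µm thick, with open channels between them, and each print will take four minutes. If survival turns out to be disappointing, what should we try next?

Most people would blame starvation inside the print, but no cell in those struts is more than about 100 µm from medium.

I'd look instead at when the cells meet the harshest step. As cells specialize, their vulnerabilities can shift, so the same process may be benign early and damaging late. Your resin suits monocytes, but you'll be curing it around harvested macrophages. If that lowers survival, you could spend weeks redesigning a sound lattice.

In cast PEG gels, THP-1 cells differentiated beforehand can die under conditions that leave monocytes healthy. Radicals are probably responsible, and your printer generates them too. However, findings vary among laboratories, and extending them to printing is conjecture. Changing the initiator or adhesion peptide is also unproven.

Try reversing the order first. Print untreated suspension monocytes at 5 million cells/mL, then culture the lattices for 72 hours in RPMI with 10% serum and 200 nM PMA, and wash at least twice. Print pre-differentiated cells alongside, from the same resin batch, and compare live/dead stacks on days 1, 3 and 7. If order is the trouble, the cells printed as monocytes should survive better. Adopt that route once CD11b and CD68 staining confirms that they become macrophages.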